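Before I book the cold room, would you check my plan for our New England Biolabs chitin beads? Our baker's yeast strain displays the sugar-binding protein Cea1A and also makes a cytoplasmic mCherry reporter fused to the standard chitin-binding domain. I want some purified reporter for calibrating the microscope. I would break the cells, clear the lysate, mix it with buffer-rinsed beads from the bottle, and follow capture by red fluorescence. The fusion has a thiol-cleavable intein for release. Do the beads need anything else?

No, equilibrating them in buffer is enough. These beads do cause trouble when the aim is to attach intact baker's yeast through displayed Cea1A. In a brief assay, those cells adhere specifically only after the beads have been partly digested with chitinase.

Your strain carries Cea1A, but your capture does not rely on it. The reporter will be held by its standard chitin-binding domain, and purifying such fusions is exactly what the untreated beads are made for.

Lyse the cells in cold column buffer without added thiol, so that the intein does not cleave early. Spin out unbroken cells and wall debris. Equilibrate the beads in the same buffer, add the clear supernatant, and mix gently in the cold. Transfer the slurry to a column and wash away unbound protein, following the red signal as you intended. Then add cleavage buffer containing dithiothreitol, incubate as the manufacturer directs, and collect the released mCherry. Exchange it into your imaging buffer afterward.

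Book the cold room and use the beads as supplied.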